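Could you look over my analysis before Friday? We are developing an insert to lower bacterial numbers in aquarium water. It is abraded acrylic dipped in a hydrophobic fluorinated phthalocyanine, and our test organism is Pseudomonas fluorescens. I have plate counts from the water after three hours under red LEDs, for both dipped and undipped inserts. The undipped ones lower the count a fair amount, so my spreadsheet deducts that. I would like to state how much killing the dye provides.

Measure the loss with dipped inserts in darkness first. A fluorinated coating can nearly eliminate adhesion to abraded acrylic, so your spreadsheet may be deducting an absent loss and understating killing. Evidence for this is narrow, so test your own organism.

Run both inserts lit and dark in matched triplicates, calculating L = log10(initial count / final count). Report [L(dipped, lit) − L(dipped, dark)] − [L(undipped, lit) − L(undipped, dark)]. If dipped inserts lose almost nothing in darkness and the undipped runs agree, the dye earns essentially the whole reduction.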